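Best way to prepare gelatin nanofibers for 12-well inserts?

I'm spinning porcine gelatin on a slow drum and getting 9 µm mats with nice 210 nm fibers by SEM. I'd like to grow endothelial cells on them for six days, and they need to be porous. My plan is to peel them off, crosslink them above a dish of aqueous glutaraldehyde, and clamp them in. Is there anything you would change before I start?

Yes, spin the gelatin onto roughly 175 µm of polyvinylpyrrolidone (PVP) fibers, because that damp vapor can fuse bare gelatin. Crosslink both layers together, sealed over 25% glutaraldehyde for 90 minutes in a fume hood. The PVP will collapse into a film. You might expect it to clog your pores, but it seems to absorb water while the gelatin fibers keep their size. Clamp dry, gelatin toward the cells, then soak the backing off, quench, and wash. Evidence is slim, so image a gelatin-only control too.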